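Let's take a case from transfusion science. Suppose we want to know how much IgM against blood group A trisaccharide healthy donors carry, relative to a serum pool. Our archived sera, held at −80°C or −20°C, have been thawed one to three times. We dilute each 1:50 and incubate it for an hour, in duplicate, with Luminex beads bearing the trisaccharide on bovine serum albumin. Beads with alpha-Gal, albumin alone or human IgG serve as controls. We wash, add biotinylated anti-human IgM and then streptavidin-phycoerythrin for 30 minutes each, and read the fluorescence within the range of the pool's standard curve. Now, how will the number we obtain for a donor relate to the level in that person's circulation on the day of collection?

The first thing to consider is what happened between the vein and the plate. IgM is a large pentamer, and freezing can aggregate or inactivate it, so handling history could in principle masquerade as a donor difference. To matter, the change would have to exceed ordinary assay variation, roughly 10–20%, and begin to compete with differences between donors, which commonly span severalfold or more. Antibodies in whole serum are well protected by the surrounding protein, and one to three thaws usually change binding very little. Your assay also needs only binding, so the loss of fragile complement activity is irrelevant. Many years at −20°C, particularly in a self-defrosting freezer or a poorly sealed tube, would deserve more suspicion, but nothing you describe suggests that. Mixing each thawed tube well is enough.

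The other question is whether fluorescence follows the amount of specific IgM. Anti-A IgG, especially in group O donors, could compete for the trisaccharide, and some sera bind albumin or the beads themselves. Competition would require IgG to occupy a substantial share of the sites, which is unlikely for most healthy sera at 1:50 against multivalent IgM. A second dilution would expose an unusual sample. Your albumin-only beads reveal background binding, and the IgG beads help flag rheumatoid factor. Neither effect is likely to distort the general picture.

You can therefore expect the number to reflect the donor's circulating anti-A trisaccharide IgM on the day of collection, relative to the pool and within ordinary assay error. Subtract the albumin background and interpolate on the pool's curve, and a result of twice the pool means about twice its binding activity. That activity combines concentration and avidity, so report it in relative units. There is no reason to correct for thaw count or to exclude samples thawed up to three times.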